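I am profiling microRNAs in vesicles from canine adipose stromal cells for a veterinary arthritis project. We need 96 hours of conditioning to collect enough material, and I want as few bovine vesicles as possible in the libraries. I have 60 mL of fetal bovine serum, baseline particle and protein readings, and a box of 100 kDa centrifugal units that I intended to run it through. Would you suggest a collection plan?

Set those units aside and deplete your serum with polyethylene glycol (PEG). Their membranes withhold so much protein and growth factor activity that you could end up sequencing vesicles from stalled cells. A live/dead stain may reveal nothing, and using 10% filtrate may not restore growth. With PEG, expect similar particle removal and about four times the remaining protein.

Your 60 mL needs 15 mL of sterile 50% w/v PEG 6000. Refrigerate the mixture at 4°C until the next morning, then centrifuge for half an hour at 1,500 × g. Save and filter-sterilize the supernatant, and feed it at 5%. Repeat your baseline readings, multiplying by 1.25 to correct for dilution.

This approach has only limited support, so verify that your dog cells multiply over 96 hours as they do in 4% untreated serum. Count and sequence an identically processed cell-free sample to identify bovine carryover.

PEG's effect on vesicle cargo is untested. Confirm key microRNAs using serum diluted to 25% and ultracentrifuged at 120,000 × g for 18 hours, with its own blank because more background will remain.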